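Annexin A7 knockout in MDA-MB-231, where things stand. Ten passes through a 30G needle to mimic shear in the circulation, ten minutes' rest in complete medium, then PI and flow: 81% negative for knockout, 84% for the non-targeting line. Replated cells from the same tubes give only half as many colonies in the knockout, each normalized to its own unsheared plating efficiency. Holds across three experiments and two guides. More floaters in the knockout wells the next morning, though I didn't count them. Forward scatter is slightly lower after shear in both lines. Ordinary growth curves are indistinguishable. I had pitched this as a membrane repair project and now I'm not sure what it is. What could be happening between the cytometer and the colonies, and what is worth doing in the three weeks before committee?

My best bet is that knockouts reseal but die later, from calcium overload or greater leakage before closure. PI at ten minutes misses slow resealing, so this could still be a repair project. Alternatively, they remain slightly leaky yet count as PI-negative, they reattach poorly, or more disintegrate and escape counting.

- Regate your existing files just above each line's unsheared negative peak, and check overlays for a shifted dim peak. This sometimes reveals incomplete resealing after toxin injury, but may not after shear.
- In week one, add PI at 0, 1, 2, 5 and 10 minutes after shear, with counting beads. Count attached cells and floaters at 2, 6 and 24 hours with caspase and viability stains. Live floaters suggest failed adhesion.
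- Start colonies now from equal numbers of sorted PI-negative cells, including unsheared controls.
- In week two, follow the lead with calcium measurements, zVAD or fibronectin coating, leaving week three for repeats.

For committee, pitch it as annexin A7 promoting recovery from mechanical injury, which two guides already support.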